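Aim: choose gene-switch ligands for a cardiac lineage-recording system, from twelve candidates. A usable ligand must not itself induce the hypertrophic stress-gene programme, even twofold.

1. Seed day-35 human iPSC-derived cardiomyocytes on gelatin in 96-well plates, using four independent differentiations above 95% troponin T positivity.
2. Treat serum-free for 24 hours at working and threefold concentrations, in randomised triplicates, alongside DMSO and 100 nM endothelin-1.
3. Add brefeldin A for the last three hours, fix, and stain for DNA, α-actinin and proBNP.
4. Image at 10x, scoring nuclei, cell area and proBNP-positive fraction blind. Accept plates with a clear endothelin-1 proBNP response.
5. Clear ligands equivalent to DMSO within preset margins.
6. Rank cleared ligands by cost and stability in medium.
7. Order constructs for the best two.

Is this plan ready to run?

Imagine we are watching a cardiomyocyte meet a mildly stressful ligand. Within roughly an hour, it may increase NPPB transcription, then make proBNP and secrete it. For twenty-one hours, much of that peptide escapes into the medium. Only then does brefeldin A close the exit, so our stain mainly reports production during the final three hours. NPPB messenger RNA is short-lived, and if the cell adapts or the ligand decays, an earlier response could be gone. We only consider ligand stability after granting clearance.

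Now suppose the response persists. A cell already above our staining threshold doubles its output and still counts as one positive cell. A dim cell doubles its output and may remain negative. The positive fraction therefore has no fixed relationship to fold induction, and preset margins cannot supply one. A strong response to 100 nM endothelin-1 shows that we can detect a near-maximal stimulus, but says little about a doubling. Cell area cannot rescue us, because stress genes can rise without measurable growth, and one peptide cannot speak for the whole programme.

Other worries are less persuasive. Brefeldin A and serum withdrawal both stress cells, but the DMSO wells share those exposures, and the endothelin-1 control checks that the cells remain responsive. High troponin T purity and α-actinin staining limit confusion from other cell types. Nuclear counts should expose substantial toxicity, and 10x imaging is adequate for counting cells.

I am fairly confident that the plan risks clearing a ligand that breaks our twofold rule, so I would add one step before ordering constructs. We should keep imaging as the first filter, then require survivors to pass RT-qPCR for NPPB, NPPA, ANKRD1 and ACTA1 in wells without brefeldin A, at roughly four hours and at twenty-four hours, using the same doses and controls. We would clear a ligand only when the upper confidence limit for each gene stays below twofold at both times.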